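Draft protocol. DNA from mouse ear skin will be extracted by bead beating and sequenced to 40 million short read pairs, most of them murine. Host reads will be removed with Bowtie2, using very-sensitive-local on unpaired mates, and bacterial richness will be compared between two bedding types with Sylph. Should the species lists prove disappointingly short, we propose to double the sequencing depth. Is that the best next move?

Comments. The fallback assumes that a short list means too little evidence was collected, yet the protocol also discards evidence before counting. A sorting rule loose enough to catch every unwanted item can take wanted ones too, and whatever was barely detectable goes first.

Here the rule lets a partial match to mouse condemn a read. Scarce skin bacteria could drop out, and you might pay for sequencing when the count depends more on an alignment option. The rule may also remove host reads that masquerade as bacteria, so a longer list is not automatically better.

In human nasal samples these settings can lower Sylph richness by around two-thirds, although abundance profiles look almost unchanged. The mechanism is unresolved and the effect in mouse skin is only suspected, so test stringency on your own reads before ordering more.

1. Retain the unfiltered files.
2. Filter them against the same mouse assembly in two ways, default end-to-end and as drafted, keeping pairs with two surviving mates.
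3. Profile both alike and compute 1 − (sensitive count / default count) for every ear.
4. For important missing species, align the discarded reads to both the bacterium and the mouse. Full-length matches scattered across the bacterial genome suggest real loss, while better mouse matches suggest a false call.
5. Report the bedding comparison under both filters, and consider deeper sequencing if both leave the lists too short.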